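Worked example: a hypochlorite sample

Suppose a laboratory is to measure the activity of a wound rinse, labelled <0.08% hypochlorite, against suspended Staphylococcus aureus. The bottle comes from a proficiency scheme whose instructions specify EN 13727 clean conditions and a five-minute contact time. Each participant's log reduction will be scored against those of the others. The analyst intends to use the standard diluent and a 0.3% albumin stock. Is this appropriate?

The deciding detail is that the result will be scored against other laboratories following the same instructions. The exercise measures agreement, and nobody is predicting what the rinse will do in a wound.

The choice of load becomes a problem when such a prediction is wanted. For hypochlorite labelled <0.08%, clean conditions yield about 3–5 log10 more killing than acute exudate at the same tenfold dilution. An analyst estimating activity in exudate would therefore suspend the bacteria in peptone broth and add low albumin, for final concentrations of 2 g/L and 0.3 g/L respectively.

In a proficiency exercise, that substitution would defeat the purpose. Peptone broth is not the prescribed condition, and the reduced killing could make a competent laboratory appear to be an outlier.

The analyst should accordingly mix one volume of bacteria in standard diluent with one of 0.3% albumin, wait two minutes and add eight volumes of sample. After five minutes, the mixture is neutralized and plated alongside the usual controls. The plan is correct, and the reduction should be submitted as a clean-condition result.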